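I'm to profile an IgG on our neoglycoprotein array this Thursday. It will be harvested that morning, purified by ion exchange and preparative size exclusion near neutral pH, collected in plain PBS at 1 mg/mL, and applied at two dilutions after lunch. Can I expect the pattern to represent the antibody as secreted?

An unprotected protein going into a binding assay catches my eye. Once damaged, proteins may bind things they previously ignored, probably through aggregation or partial unfolding. That is why IgG frozen without 0.2 M trehalose or 1% BSA can give false but selective-looking spots, and why its quality must be judged from artifact-prone spots even when size exclusion looks clean.

But there has to be a damaging event. This sample goes from culture to slide in a day, meeting neither ice nor acid, so a stabilizer would have no freezing damage to prevent. I expect a representative pattern. I'll keep it in plain PBS, run both dilutions with the normal controls, and interpret them as usual.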